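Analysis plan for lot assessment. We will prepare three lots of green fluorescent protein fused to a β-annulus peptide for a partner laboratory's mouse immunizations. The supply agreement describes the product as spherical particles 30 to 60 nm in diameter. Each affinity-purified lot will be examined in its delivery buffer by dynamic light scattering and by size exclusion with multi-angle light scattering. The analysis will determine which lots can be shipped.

Choice of criterion. A size cutoff can discard useful material when the aim is simply to find a strong immunogen. In mice, a β-annulus fusion of one viral receptor-binding domain induces substantially higher titers than the unfused domain, although it appears mostly monomeric by both of our methods. In a search of that kind, we would retain such a fusion and compare it with matched unfused antigen in animals.

Our agreement, however, defines the product as particles of a stated diameter. An unassembled lot fails that specification however much antibody it induces, so sizing is the correct basis for acceptance.

Procedure. For each lot, we will report hydrodynamic diameter and polydispersity from replicate readings at the delivery concentration. From the chromatogram, we will report recovery and the molar mass and share of each peak. Shares will come from the concentration detector, because large species dominate the scattering signal.

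Decision. Lots consisting of particles within the agreed range will proceed to the remaining release tests. Predominantly monomeric lots will be rejected and remade, without animal testing.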